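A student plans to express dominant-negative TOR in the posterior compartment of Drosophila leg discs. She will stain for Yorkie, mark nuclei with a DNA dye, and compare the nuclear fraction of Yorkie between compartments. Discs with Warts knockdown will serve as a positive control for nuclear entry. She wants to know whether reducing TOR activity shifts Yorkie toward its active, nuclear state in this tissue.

Question 1. When does TOR inhibition make Yorkie localization a poor guide to activity?

Answer. It does so in the wing pouch. There, Yorkie becomes more nuclear and loses S168 phosphorylation while its target genes are expressed less. Work in that region needs several transcriptional reporters, each shown to respond to Yorkie knockdown.

Question 2. Which detail determines whether that concern applies to this student?

Answer. The deciding detail is that she is using leg discs. In the leg, as in the eye, inhibiting TOR produces no clear change in either Yorkie localization or target expression. The two measures are not driven in opposite directions, so localization keeps its ordinary meaning.

Question 3. How should she carry out and interpret the measurement?

Answer. She should image both compartments with identical settings, calculate the nuclear fraction in each, and confirm that the Warts knockdown gives a visible increase. She can expect the TOR-inhibited side to resemble its neighbor. She should proceed as planned and report such a result as no detectable shift of Yorkie into the nucleus.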